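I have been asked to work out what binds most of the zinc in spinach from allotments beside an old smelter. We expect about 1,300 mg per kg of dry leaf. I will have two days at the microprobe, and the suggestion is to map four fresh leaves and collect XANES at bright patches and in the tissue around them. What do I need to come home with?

I need a spectrum that represents most of the zinc, and matching point spectra won't guarantee that. In spinach like this, hotspots can resemble zinc histidine and differ little from their surroundings, yet ground leaf comes out nearer zinc malate. Possibly any point bright enough to give me a clean spectrum is still somewhat enriched, so I would overlook a dilute pool.

Could I just send ground leaf to another beamline? That would change both preparation and instrument, and grinding might itself shift zinc onto organic acids.

So I'll stay at one station and measure hotspots, surrounding points and a broad intact area, then grind that same tissue and measure again. Everything gets the same standards and a zinc foil calibration, since the two edges are only about 1 eV apart. I'll also compare successive scans for damage.

If no blend of my points reproduces the broad spectrum, I missed a pool. If grinding changes the spectrum, I'll rely on the intact one. I am reserving the second morning for these bulk measurements.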